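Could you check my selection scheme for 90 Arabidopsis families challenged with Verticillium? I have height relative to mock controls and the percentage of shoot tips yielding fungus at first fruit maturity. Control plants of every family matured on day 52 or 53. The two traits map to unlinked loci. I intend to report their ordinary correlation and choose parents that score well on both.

Your scheme is sound. Stunting and colonisation can correlate despite separate loci when families differ in development time and both traits follow it. Your families mature within a day of one another, so that route has essentially no variation to act on, and no adjustment is needed.

Plot the family means, calculate the ordinary correlation, and bootstrap families for an interval. Then choose parents that combine high relative height with low colonisation, using both measurements as you intended.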